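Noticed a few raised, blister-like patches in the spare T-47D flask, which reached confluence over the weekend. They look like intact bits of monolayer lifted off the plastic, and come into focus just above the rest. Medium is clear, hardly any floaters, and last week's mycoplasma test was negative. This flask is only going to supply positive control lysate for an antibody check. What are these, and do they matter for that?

These are almost certainly domes, and they won't matter for your lysate. T-47D cells retain enough epithelial character to form tight junctions and transport ions and water toward the plastic. Once the sheet is confluent, that fluid has nowhere to go, so it lifts small patches into blisters. Domes can swell, collapse and reappear, and with clear medium and so few floaters, nothing here suggests a problem.

I'd harvest today or tomorrow, before the culture gets overgrown. Rinse twice with cold PBS, pipetting gently down the side because domed areas can peel. For a Western, scrape into cold RIPA with protease inhibitors, using about 0.3 mL for a T25 or 0.8 to 1 mL for a T75. Scraping also avoids trypsin clipping a surface target. Leave it on ice for 20 to 30 minutes, sonicate briefly if it is viscous or the target is nuclear, and spin at about 14,000 g for 15 minutes at 4°C. Measure the protein and freeze single-use aliquots at minus 80°C. Around 20 µg per lane is a good starting load.

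The only reason to use a different flask is if your target depends on active growth. Proteins such as Ki-67 and cyclin B1, and many phosphorylation signals, can drop at confluence. For those, split 1:3 and harvest at about 70% coverage, adding phosphatase inhibitors for a phospho-antibody. For ER, PR, E-cadherin and most other routine targets, use this flask as it is.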